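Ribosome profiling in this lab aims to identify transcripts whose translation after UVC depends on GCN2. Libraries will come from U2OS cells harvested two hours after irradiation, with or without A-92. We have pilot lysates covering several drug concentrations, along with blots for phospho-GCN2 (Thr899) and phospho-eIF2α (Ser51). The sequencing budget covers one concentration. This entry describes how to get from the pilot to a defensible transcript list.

1. Base the library dose on phospho-eIF2α. A-92 can stop GCN2 phosphorylating eIF2α while leaving Thr899 autophosphorylation largely intact. A persistent band can therefore suggest failure when the drug has worked. Adding enough to erase it may raise phospho-eIF2α and fill your list with effects of drug-induced stress.

2. Complete the pilot with vehicle and 1.25, 2.5, 5, 10 and 20 µM A-92, each with and without UVC. Only the unirradiated lanes distinguish incomplete inhibition from phosphorylation caused by the compound.

3. Use the exposure and timing planned for the libraries so that the dose carries over. A starting point is 20 mJ/cm² at 254 nm, then two hours of recovery in drug.

4. Probe phospho-eIF2α, total eIF2α and a loading control, and calculate R, phosphorylated over total eIF2α, to correct for protein amount. Thr899 is optional evidence that UVC activated the kinase.

5. Calculate the fraction of the response remaining as (R with UVC and drug − R with vehicle alone) / (R with UVC and vehicle − R with vehicle alone). This isolates the induced signal.

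6. Select the lowest dose giving a fraction near zero whose drug-only lane does not exceed baseline, even if Thr899 stays strong. A rebound at higher doses probably marks the end of the useful range.

7. Check that GCN2 knockout or knockdown gives similar suppression and a similar phenotype. Evidence for the mismatch is limited, varies between labs and may not extend to other inhibitors. If PERK, PKR or HRI is also active, aim for the level in irradiated GCN2-deficient cells.

8. Prepare replicate footprint and RNA libraries from vehicle, drug-only, UVC and UVC-plus-drug cultures. List as candidates the transcripts whose UV-induced change in translation efficiency is reduced by A-92. Do not increase the dose to remove leftover translation arrest, because some survives GCN2 depletion.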